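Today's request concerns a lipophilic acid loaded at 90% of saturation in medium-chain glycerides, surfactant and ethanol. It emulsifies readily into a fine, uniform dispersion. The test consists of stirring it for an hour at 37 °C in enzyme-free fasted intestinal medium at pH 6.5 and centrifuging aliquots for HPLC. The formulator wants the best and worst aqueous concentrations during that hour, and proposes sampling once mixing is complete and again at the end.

The composition makes me pause, because a nearly saturated medium-chain fill can lose most of its aqueous drug in the first minutes of lipolysis and regain some later. In that setting, I would sample immediately before the enzyme and roughly 5 minutes afterwards, as the endpoint can miss the low.

But this medium contains no enzyme. The glycerides will stay undigested, so there is no burst of digestion to create the temporary dense oil. The formulator's schedule is reasonable, and I will follow it.

The freshly mixed sample should be the best case, with drug in the fine droplets counted in the supernatant. If drug crystallises after dilution, the loss should accumulate, making the last sample the worst case. The two may also turn out much the same.

I will spin them alike, assay an unspun portion and give each result as 100 × aqueous concentration / total concentration. My report will describe these as dispersion results, because they do not tell us how the fill behaves when digested.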